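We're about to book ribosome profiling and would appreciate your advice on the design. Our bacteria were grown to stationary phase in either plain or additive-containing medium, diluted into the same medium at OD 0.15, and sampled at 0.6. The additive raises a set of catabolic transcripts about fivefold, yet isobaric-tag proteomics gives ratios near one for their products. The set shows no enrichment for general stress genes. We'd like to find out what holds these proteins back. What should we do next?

Most people would plot protein ratios against RNA ratios and pursue the outliers as translationally repressed. That assumes both measurements describe the same period. After just two doublings, your RNA is minutes old, but a quarter of your biomass dates from the precultures.

The plain preculture deserves the closest look. Metabolites building up there can induce the additive's own target genes, even beyond the levels in treated cells, which may have consumed the additive and turned the response down. Flat ratios could mean that your controls inherited a large supply. Using the same medium throughout and finding no general stress enrichment leave that possibility open. Postpone the booking and work through this plan.

First, record the inherited share, f = 0.15/0.6 = 0.25.

Second, and most importantly, measure the catabolic proteins in both stationary precultures. Divide by their levels in steadily growing plain cultures to obtain T for treated and C for control. Stationary-phase RNA from each medium is a weaker fallback.

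Third, calculate the ratio expected for a stable protein, [fT + (1 − f)r] / [fC + (1 − f)], assuming a constant transcript ratio r. For illustration, r = 5, T = 2 and C = 14 give exactly one, with no repression.

Fourth, look for abundant protein in both groups alongside scarce control mRNA. Isobaric tags shrink differences, so compare separately standardized RNA and protein log ratios.

Fifth, resample after at least log2[(C − 1)/0.1] doublings, which cuts the control's inherited excess to 10%. Eight would cover the illustration. Use exponentially maintained precultures if possible, and see whether protein ratios approach transcript ratios.

Support for this mechanism is indirect, so for now describe induced transcripts with no detectable protein difference after two doublings, possibly from carryover. Profiling becomes worthwhile if the mismatch outlasts dilution, the proteins turn over rapidly, or your measured T and C cannot account for it.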